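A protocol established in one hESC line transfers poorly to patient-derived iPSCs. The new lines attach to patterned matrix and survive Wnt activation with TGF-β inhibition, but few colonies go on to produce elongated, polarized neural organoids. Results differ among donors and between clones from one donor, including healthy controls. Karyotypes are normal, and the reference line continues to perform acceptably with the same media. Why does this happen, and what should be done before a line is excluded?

Most likely, the lines differ in endogenous Wnt and Nodal signaling, so a dose tuned to the hESCs misses their window for posterior neural patterning. Growth differences also change colony density, and islands already full at induction tend to form domes instead of protrusions. Since healthy controls vary too, this should not be read as a disease phenotype.

Adapt all lines to identical culture conditions for about three passages. Then test the Wnt agonist at 0.5, 1 and 1.5 times the standard dose, alongside the reference. The best coverage may vary by line, so compare inducing at roughly 50% and 80%. Before lifting, stain for SOX2, brachyury and CDX2. Little brachyury or CDX2 suggests more Wnt, while widespread brachyury with SOX2 loss suggests less. For domes with correct markers, induce earlier or seed fewer cells. If needed, vary induction length or island diameter.

Exclude a clone only after three optimized runs fail preset criteria. Check for small changes such as 20q11.21 gain, try a sibling clone and report exclusions.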